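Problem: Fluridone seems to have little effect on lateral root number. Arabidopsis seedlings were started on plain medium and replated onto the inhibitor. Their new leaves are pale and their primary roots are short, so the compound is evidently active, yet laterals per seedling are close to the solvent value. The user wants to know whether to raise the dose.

Remedy: Recount by position before changing the dose. An increase in laterals on the older root can offset a loss on root produced after replating. Mark the tips when you move seedlings, or estimate that point from their starting lengths. Photograph daily, and after three to four days compare counts and lengths on each side of the mark with the same side in controls. Always include the older portion, since the induction occurs there. A raised count in that portion is real extra branching that a shorter root cannot explain away.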